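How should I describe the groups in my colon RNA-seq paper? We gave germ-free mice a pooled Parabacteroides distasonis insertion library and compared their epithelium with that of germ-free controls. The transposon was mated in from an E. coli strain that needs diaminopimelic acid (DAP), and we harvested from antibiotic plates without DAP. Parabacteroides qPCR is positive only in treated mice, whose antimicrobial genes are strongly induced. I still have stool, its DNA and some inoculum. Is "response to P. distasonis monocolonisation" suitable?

Host expression reflects every organism in the gut, whereas your qPCR reports only the one it targets. Your E. coli donor could be there as well. It probably tolerates the antibiotic and can survive plating without DAP, although the frequency of this is not established. The induction could therefore come from either species or their interaction.

Before choosing a label, run shotgun taxonomic profiling on the stool DNA you already have. Include germ-free stool, extraction blanks and a sample spiked with donor. Verify any E. coli by culture and donor-specific markers, as gavage can deliver dead cells.

Check the inoculum too, using aerobic plates with and without DAP. DAP-dependent growth points to donor, while other growth suggests escape or contamination. Clean plates do not excuse you from testing the stool.

If only Parabacteroides is detected, keep "monocolonisation" and state your detection limit. If donor is confirmed, call it a mixed exposure, give both loads and retest the key genes using pure wild type. Without testing, use "mice given the library" and say that donor carryover was not excluded.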